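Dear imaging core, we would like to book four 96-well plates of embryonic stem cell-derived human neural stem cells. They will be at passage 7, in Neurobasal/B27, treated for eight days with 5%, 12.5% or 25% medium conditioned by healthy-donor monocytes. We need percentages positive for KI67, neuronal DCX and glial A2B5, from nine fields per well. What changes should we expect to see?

Thanks for the details. You are asking for several different responses from cells kept in a single background medium. The background is part of what a cell responds to, and it can allow one behaviour to change while another stays put. Any forecast therefore has to be for that medium.

In yours, expect KI67 to drop, quite possibly with no movement in DCX or A2B5. It would be tempting to take the drop as proof that the assay works, and report that monocytes affect only division. However, Neurobasal/B27 can mask differentiation while sparing the proliferation response. Nobody knows why, and the evidence comes from just one line.

Please put half of your wells in KnockOut DMEM/F-12 with 2% B27. There we would expect both markers to climb with dose, to around one and a half times control at 25%. Keep to your early cells, since the glial response can be gone by passages 20–30. Use the same conditioned batch in both bases, pair each dose with identically incubated cell-free medium, and include a known inducer of differentiation. Send us that plate map, and we will score the two bases together before you interpret any unchanged marker.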